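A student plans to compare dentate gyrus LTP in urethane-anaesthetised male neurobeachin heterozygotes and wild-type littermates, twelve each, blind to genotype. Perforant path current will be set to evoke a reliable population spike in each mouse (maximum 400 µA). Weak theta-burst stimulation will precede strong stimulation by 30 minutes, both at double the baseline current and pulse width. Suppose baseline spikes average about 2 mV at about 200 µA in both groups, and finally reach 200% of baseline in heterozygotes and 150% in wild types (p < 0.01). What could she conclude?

Setting the current separately for each mouse could bias this comparison in two ways. A group needing more current would also receive stronger induction, and a group starting with smaller spikes would have more room for a large percentage increase. To explain the result through starting size alone, heterozygote baselines would need to be about a quarter smaller, with both groups ending at the same amplitude. Here both start near 2 mV at about 200 µA, so both receive about 400 µA during induction, and they finish near 4 and 3 mV respectively. The individual adjustment therefore does not explain the difference.

The population spike also reflects both synaptic drive and how readily granule cells fire. A larger increase could arise from greater synaptic potentiation, stronger coupling between the EPSP and the spike, or altered inhibition. This limits the mechanistic interpretation without undermining the finding, and the field EPSP slopes would help separate these possibilities. Likewise, because weak stimulation precedes strong stimulation, the final value reflects the whole sequence, which is the same for both genotypes.

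She could conclude that neurobeachin heterozygosity enhances LTP of the dentate gyrus population spike in urethane-anaesthetised male mice under this protocol, with a 100% increase against 50% in wild-type littermates. Since baseline responses and stimulus strengths were comparable, the result is best read as a real effect of genotype on plasticity.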